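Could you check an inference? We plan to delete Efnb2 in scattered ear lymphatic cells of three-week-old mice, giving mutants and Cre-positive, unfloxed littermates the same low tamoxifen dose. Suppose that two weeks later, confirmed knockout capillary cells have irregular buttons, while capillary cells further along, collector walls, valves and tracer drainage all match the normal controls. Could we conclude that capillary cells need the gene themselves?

Tamoxifen or Cre toxicity is the usual objection, but your controls share both exposures.

You are also assigning a local cause within a connected network, where trouble can arrive from elsewhere. Severely damaged collectors can disorganize buttons even in genetically normal capillaries, probably by hindering their emptying. That route requires a failing collector, however, and yours would be intact and draining. Nor would it single out knockout cells from others sharing the same outlet.

So yes, sparse deletion with healthy collectors is the appropriate test, and that result would support a cell-autonomous requirement. Compare button length, spacing and orientation per mouse, and report it that way.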